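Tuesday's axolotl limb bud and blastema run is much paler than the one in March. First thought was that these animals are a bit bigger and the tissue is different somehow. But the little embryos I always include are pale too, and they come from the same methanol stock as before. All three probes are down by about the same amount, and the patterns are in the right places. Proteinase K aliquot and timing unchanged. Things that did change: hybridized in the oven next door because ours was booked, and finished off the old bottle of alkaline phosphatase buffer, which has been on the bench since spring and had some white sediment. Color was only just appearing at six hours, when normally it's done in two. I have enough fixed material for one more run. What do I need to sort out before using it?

The old alkaline phosphatase buffer is the likeliest culprit. It absorbs CO2 and drops in pH on standing, and the sediment is probably precipitated magnesium. That would slow every probe equally, embryos included, while leaving the patterns correct.

- Make fresh buffer on the day: 100 mM Tris pH 9.5, 100 mM NaCl, 50 mM MgCl2 and 0.1% Tween 20. Check the pH of the Tris stock too.
- If Tuesday's samples haven't been postfixed or put through methanol, wash them three times in fresh buffer and return them to NBT/BCIP. Color within a couple of hours would confirm the cause and may rescue the run.
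- Use your own oven, and check the borrowed one with a thermometer in a tube of water. Running several degrees hot could also weaken all three probes.
- If fresh buffer doesn't help, spot a dilution series of DIG probe on nylon membrane, crosslink, block and detect it with your antibody and substrate. Weak spots call for trying fresh NBT/BCIP, then new antibody, while strong ones point back to hybridization.

Before committing the last limbs, run a few embryos alone with one reliable probe, leaving the proteinase K as it is. If they develop in the usual two hours, go ahead with the same reagents. The limbs will keep in methanol at -20°C meanwhile.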